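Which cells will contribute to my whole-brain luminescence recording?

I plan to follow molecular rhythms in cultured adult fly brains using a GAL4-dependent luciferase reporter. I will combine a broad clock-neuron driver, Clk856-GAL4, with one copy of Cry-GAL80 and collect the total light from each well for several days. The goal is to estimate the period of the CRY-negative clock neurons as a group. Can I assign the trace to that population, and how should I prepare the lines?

Establish which cells express the reporter before you name the trace, because total light cannot reveal where it came from.

There is a specific reason to look at the PDF-positive s-LNvs. With DvPdf-GAL4, one copy of Cry-GAL80 eliminates GFP from the fifth s-LNv and the CRY-positive LNd, but the PDF-positive s-LNvs stay labeled even though they are usually described as CRY-positive. That finding concerns a different driver, and it guarantees neither persistence nor full repression with yours. I would start as follows.

1. Make a GFP reporter version of your recording line, preserving the driver, the Cry-GAL80 insertion and the number of copies. Make a matching line without GAL80 to show the starting pattern.
2. Stain the two together for GFP and PDF. Acquire every stack with the same settings, low enough that nothing saturates.
3. Examine each clock-cell group, paying particular attention to the PDF-positive s-LNv somata and their dorsal projection. Evening-cell branches run close to that projection, so losing some dorsal fibers does not mean that the s-LNvs are off.
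4. If those neurons retain GFP, regard them as possible sources of light. Amplified staining cannot tell you how much luciferase they make, so don't try to subtract a share of the trace based on their brightness.
5. To remove them, try adding Pdf-GAL80 first. It clears DvPdf-GAL4 reporter expression from PDF neurons, and imaging your combined genotype will show whether it does the same for your driver. Doubling Cry-GAL80 is an unproven remedy, acceptable only if you see the signal disappear.
6. Co-stain the final line for CRY to check the identity of the remaining cells, since your driver covers many other clock neurons.

Record from the line that passes these checks. Until you have one, describe the trace by its genotype and count the PDF-positive s-LNvs among its possible sources.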